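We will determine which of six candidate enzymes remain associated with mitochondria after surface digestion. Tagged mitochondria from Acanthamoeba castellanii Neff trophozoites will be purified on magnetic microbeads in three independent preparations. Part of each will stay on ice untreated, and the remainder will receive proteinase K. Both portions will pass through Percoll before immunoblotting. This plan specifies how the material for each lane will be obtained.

The two portions will be harvested from different heights. Untreated mitochondria kept cold gather at the 25%/35% interface, whereas brief proteinase K treatment puts the main band of bead-purified mitochondria at 35%/50%. Sampling the upper interface in every tube would miss that band, and an enzyme could appear to have been digested merely because the mitochondria containing it were left behind.

Each preparation will be processed as follows.

1. Every gradient will have a 2 mL base of 50% Percoll to catch the denser band, overlaid with 2 mL of 35% and 4 mL of 25%. Final sucrose will be 0.28 M throughout.
2. The portion for digestion will be washed free of protease inhibitors and incubated with proteinase K for 10 minutes at about 20 °C. We will record the dose, since the amount required for the shift is not established.
3. We will chill the digest, bring it to 0.5 mM PMSF, and add two volumes of cold isotonic buffer containing inhibitors and 1 mg/mL bovine serum albumin.
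4. Mitochondria will be pelleted at 12,000 g for 6 minutes and gently resuspended.
5. Each portion will be loaded on its own gradient and centrifuged at about 42,000 g for 60 minutes at 4 °C in a swinging-bucket rotor.
6. The operator will mark the main band on each tube before removing any liquid, then recover it in about 2 mL.

A low position will not be grounds for excluding a sample. Mitochondria in the shifted band have outer and inner membranes that look intact by electron microscopy, and height in a gradient does not by itself measure damage or purity.

The planned immunoblot comparison is therefore between untreated material from 25%/35% and digested material from 35%/50%.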